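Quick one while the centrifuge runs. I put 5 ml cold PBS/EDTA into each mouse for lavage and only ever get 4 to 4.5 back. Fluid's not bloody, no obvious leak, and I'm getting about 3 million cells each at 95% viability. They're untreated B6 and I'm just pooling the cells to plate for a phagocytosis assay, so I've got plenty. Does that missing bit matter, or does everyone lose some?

Everyone loses some, and 4 to 4.5 ml out of 5 is a good recovery. The rest stays between the gut loops and around the organs. Three million cells at 95% viability is right for untreated B6, so don't risk nicking the gut to chase it.

Keep the cells cold in polypropylene until plating, and resuspend in complete medium, since leftover EDTA hinders attachment. Only around a third to a half will be macrophages, so allow for that when seeding, then wash off the nonadherent cells after one to two hours at 37°C.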